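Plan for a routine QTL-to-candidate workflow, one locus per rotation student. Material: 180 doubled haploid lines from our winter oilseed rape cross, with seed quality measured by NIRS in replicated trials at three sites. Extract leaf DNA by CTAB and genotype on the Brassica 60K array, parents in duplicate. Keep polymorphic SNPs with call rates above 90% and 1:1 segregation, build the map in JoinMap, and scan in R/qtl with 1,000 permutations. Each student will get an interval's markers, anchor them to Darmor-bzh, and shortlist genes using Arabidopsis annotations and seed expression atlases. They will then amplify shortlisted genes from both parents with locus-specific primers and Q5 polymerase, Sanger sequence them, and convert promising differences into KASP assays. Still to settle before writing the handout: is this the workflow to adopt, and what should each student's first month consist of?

An array genotype is fluorescence from whatever sequence a probe can bind, and in oilseed rape that often includes both the A and C subgenomes. Mixed signals from homoeologues could misplace markers, but the segregation filter, duplicated parents and linkage map should catch most of those. The population size, replicated trials and permutation threshold also seem adequate for moderate or large effects, assuming the NIRS calibration covers these seeds.

What concerns me more is the meaning of no signal. Rapeseed commonly carries deletions and homoeologous exchanges, in which one subgenome's segment replaces the other's, and these can alter seed quality through gene dosage. If one parent lacks a segment, its locus-specific probes will fail in roughly half the doubled haploids. The 90% call rate filter would discard exactly those markers. Flanking SNPs would probably still detect the QTL, but the student would receive an interval with the evidence for its possible cause removed.

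Would the later steps recover it? Darmor-bzh cannot show what either parent has lost or duplicated. A deleted gene would look like a failed PCR, inviting primer redesign until the homoeologue amplifies, while an extra copy could give a normal Sanger trace. Any nearby SNP would then yield a KASP assay that tracks the trait through linkage, even if the chosen gene were irrelevant. The workflow could therefore appear successful while pointing to the wrong cause.

I would adopt it with two changes. First, before filtering, recover markers that fail in both replicates of one parent and roughly half the lines, and map them as presence or absence, trusting adjacent runs with low raw intensity. Second, have students check copy number before sequencing. Their first fortnight would cover anchoring the interval and inspecting intensities there and at its homoeologue, and the second would cover confirming suspected changes by copy-specific qPCR and shortlisting genes. I am confident the blind spot is real, though unsure how many of your loci it affects.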